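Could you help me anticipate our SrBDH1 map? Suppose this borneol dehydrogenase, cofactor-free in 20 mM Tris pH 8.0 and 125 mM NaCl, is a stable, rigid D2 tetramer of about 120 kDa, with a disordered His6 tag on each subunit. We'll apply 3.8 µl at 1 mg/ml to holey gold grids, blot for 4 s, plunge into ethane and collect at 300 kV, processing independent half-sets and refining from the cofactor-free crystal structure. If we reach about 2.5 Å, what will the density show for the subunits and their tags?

Averaging reinforces whatever is the same in every particle and erases whatever varies. Could the thin film or crystal packing make the two structures disagree? That would need a soft hinge or weak interface, and a stable, rigid tetramer should shift only at a few surface loops and side chains. With the starting reference low-pass filtered as usual, the fine detail will come from your particles.

At about 2.5 Å, expect four equivalent Rossmann-fold subunits in D2 symmetry, closely matching the crystal structure, with a traceable backbone, most side chains resolved and empty cofactor sites. The density will fade at the tagged termini, leaving the His6 tags invisible.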